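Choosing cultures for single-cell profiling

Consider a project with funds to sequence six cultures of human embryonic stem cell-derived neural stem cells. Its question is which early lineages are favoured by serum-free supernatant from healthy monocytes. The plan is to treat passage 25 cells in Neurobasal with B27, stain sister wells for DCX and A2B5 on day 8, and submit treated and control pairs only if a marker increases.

This selection rule could reject every culture. In at least one such line, supernatant lowers KI67 in Neurobasal/B27 without moving DCX or A2B5, whereas both markers rise in KnockOut DMEM/F-12/B27. Changing the base alone is insufficient there, because at passages 20–30 DCX responds but A2B5 does not.

Thaw cells below passage 10. In each base, compare 25% supernatant, 25% incubated cell-free medium and a known differentiation inducer, counting positive and total cells on day 8. Sequence low-passage pairs from a base that responds to supernatant.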